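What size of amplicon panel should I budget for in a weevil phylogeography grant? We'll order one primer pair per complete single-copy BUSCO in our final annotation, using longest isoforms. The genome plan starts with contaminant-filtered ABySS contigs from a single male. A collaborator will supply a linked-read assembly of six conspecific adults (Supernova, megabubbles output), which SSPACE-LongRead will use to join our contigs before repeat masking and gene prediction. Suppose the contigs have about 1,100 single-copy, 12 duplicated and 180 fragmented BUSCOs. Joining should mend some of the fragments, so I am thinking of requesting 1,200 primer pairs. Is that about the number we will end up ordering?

Does the arithmetic work? Reaching 1,200 means mending about 100 of the 180 fragments while keeping the existing genes single-copy. The first part is optimistic but possible. The second needs a closer look.

Are the starting contigs a problem? They come from one male, are filtered and have only 12 duplicates. That looks clean. Using longest isoforms also prevents splice variants from being counted as duplicates. Masking and gene prediction will lose some genes, but usually a modest share.

What does the collaborator's assembly bring? Megabubbles output writes alternative haplotype arms as separate records. Six adults can contribute up to twelve haplotypes per autosomal locus. Many regions may therefore appear more than once.

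Can that matter if it only guides the joins? My first thought is that a scaffolder just orders existing contigs. But SSPACE-LongRead treats each guide sequence as a long read and does not know which are alleles. One contig can align to several guides with different neighbours. It can then be treated as a repeat and placed in several scaffolds. A gene present once in your contigs could come out twice.

What would that do to the order? Total BUSCO completeness could improve while many genes move from single-copy to duplicated. Your rule would exclude all of them. I think a substantial loss is more likely than the gain you expect, though I am much less sure of its size.

As written, I expect well under 1,200 pairs, possibly only several hundred. I would ask for a single pseudohap output as the guide. Then rerun BUSCO straight after joining, and annotate the original contigs instead if duplicates jump. With that plan, budget for about 1,100 pairs.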